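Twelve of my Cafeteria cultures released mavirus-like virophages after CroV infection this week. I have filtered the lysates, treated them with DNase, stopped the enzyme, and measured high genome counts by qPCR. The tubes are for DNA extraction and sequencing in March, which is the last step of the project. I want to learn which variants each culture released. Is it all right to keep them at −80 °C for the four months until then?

Sequence reads come from DNA released when you break the particles open, whether or not those particles could still infect anything. Your tubes are destined only for extraction, so yes, freeze them as usual.

Storage becomes a concern when someone needs to start new infections. Free mavirus-like particles are reported, on slender evidence, to lose infectivity when frozen. For a living stock, one would let the virophage integrate into a host with no inducible virophages, freeze cloned carriers, and later induce them with CroV. That effort would gain you nothing here. It would also discard diversity you want to see, since a clone generally holds just one variant.

Split each sample between two low-binding tubes so that you have a spare, place them at −80 °C, and avoid repeated thawing. In March, extract the entire thawed aliquot alongside a blank. Do not repeat the DNase treatment, since any capsids damaged by ice may no longer protect their genomes. Check DNA yield and fragment size against your facility's requirements, then prepare the libraries.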